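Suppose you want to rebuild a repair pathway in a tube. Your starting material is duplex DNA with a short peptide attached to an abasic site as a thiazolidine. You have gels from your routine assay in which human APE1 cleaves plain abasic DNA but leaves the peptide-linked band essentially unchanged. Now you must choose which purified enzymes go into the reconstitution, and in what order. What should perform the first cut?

Don't cross APE1 off yet, because every later step depends on that choice. Routine buffer, with 10 mM MgCl2 at pH 7.5, suppresses this reaction even with micromolar enzyme. Drop the magnesium to 0.1 mM, which matters most, and the pH to 6.8. About 20 nM APE1 is then enough, but the half-life is around a quarter of an hour, so add time before adding protein. Finally, label the 3′ end. A fragment running behind the ordinary abasic product shows that the peptide is still attached, and that is what your next enzyme must handle.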